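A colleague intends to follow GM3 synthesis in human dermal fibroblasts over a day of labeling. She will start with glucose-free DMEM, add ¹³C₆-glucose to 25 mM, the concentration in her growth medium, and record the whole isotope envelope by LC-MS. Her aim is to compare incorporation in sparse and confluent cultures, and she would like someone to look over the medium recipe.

The recipe is sound. Leaving glucose out is a concern when fibroblasts are traced with ¹³C₆-galactose, where the shortage may reduce glycosphingolipid labeling. Her tracer is glucose itself, and it replaces the omitted sugar at the same concentration, so the cells keep their usual supply. Starting from regular DMEM would simply dilute her label. Glucose carbon also enters ceramide and sialic acid, giving shifts beyond the simple hexose steps, and recording the whole envelope covers these. She should prepare the medium from the glucose-free base as planned.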